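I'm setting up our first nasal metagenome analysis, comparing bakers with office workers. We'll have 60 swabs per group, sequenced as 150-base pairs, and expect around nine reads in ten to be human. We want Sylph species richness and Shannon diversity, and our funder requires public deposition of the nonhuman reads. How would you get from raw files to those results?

Give most thought to where you draw the line between background and signal, since one separation has to serve two purposes. Privacy favours throwing out anything doubtful. An inventory, however, depends heavily on its least well supported entries, and can shorten sharply when doubtful evidence goes.

For you, that line is the host alignment setting. Accepting short human matches probably sacrifices some reads from rare bacteria, or removes human reads that would create false species. Their contributions aren't known. With only one setting, you could mistake a software-dependent count for a property of bakers' noses.

Bowtie2 in very-sensitive-local mode with unpaired mates can leave only about a third of the nasal Sylph species found after default filtering. Shannon diversity falls too. Viral simulations and Bray-Curtis comparisons can both look reassuring while this happens, so measure it directly.

Store the raw files under controlled access. Make two versions against T2T-CHM13, one with default end-to-end alignment and one with `--very-sensitive-local` and mates unpaired, keeping a pair only if both mates survive. Run Sylph identically on each, compare Shannon diversity, and calculate every swab's richness loss as 1 − (sensitive count / default count).

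Deposit the sensitive version, since lighter filtering can leave revealing human reads. In the paper, give richness under both filters, as neither is known to be correct. Compare bakers with office workers only within the same version, and check that your conclusion survives in each.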